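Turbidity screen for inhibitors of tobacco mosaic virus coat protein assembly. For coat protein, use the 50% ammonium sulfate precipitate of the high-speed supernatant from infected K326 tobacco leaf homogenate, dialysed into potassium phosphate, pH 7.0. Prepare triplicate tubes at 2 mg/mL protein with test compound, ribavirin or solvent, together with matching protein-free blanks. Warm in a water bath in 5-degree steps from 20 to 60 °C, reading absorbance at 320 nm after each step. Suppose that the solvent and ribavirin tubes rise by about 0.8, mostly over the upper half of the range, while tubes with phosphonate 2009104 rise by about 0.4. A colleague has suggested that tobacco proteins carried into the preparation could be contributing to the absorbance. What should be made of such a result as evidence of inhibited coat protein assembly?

The result is not usable evidence of inhibited coat protein assembly. It shows that the phosphonate halves heat-induced turbidity in a crude leaf protein fraction, and the colleague's concern probably accounts for much of the signal.

Most coat protein in infected leaves is packaged in virions, which high-speed centrifugation pellets. The supernatant retains some free coat protein along with abundant soluble host proteins, especially Rubisco, much of which precipitates at 50% ammonium sulfate. Nothing in this preparation selects for coat protein.

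The temperature profile also points to denaturation. Ordered coat protein assembly is reversible and occurs at mild temperatures, and the discs favoured near pH 7 scatter relatively little light. Between 40 and 60 °C, many leaf proteins, and free coat protein itself, unfold and aggregate. At 2 mg/mL this can readily supply a rise of 0.8. A compound that reduces this aggregation would give the observed result without affecting assembly. Protein-free blanks cannot correct for it, and the ribavirin tubes do not identify what is scattering.

Run an identical preparation from uninfected leaves, and check whether the turbidity clears on cooling. For the screen itself, prepare coat protein from purified virions, confirm its purity by SDS-PAGE, and follow assembly at non-denaturing temperatures, using a pH shift or added viral RNA. Verify by electron microscopy or sedimentation that the compound reduces ordered assemblies before calling it an inhibitor.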